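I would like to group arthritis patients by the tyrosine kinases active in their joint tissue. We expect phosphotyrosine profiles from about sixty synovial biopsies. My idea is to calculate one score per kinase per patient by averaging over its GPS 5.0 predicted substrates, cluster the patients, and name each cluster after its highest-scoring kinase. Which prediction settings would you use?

Build the scores and clusters twice, at false-positive rates of 15% and 4%. For human tyrosine kinases, GPS 5.0's stricter setting increases the overlap between substrate lists, so with 4% alone, differently named scores may average largely the same sites. The 15% lists differ more, though they admit more false predictions and are not known to give truer labels.

Before naming a cluster, look at the sites that set it apart and find every kinase assigned to them. When several kinases share those sites, label the cluster with all their names.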